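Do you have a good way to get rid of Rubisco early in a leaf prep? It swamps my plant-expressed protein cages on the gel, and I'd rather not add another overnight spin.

I'd try a short heat step if your cage tolerates it, as many do. Warm the clarified extract to 60 °C for ten minutes, chill on ice and spin at 15,000 g for 15 minutes. Most of the Rubisco pellets, along with much of the green material. Test small aliquots at 55, 60 and 65 °C first, and time from when the sample reaches temperature.

If the cage or its cargo is heat sensitive, there are three good alternatives:

1. Lower the extract to about pH 5 with dilute acetic acid, leave it cold for 30 minutes, spin and neutralise the supernatant. This suits acid stable cages, provided they don't precipitate near that pH.
2. Add protamine sulfate to about 0.1%, leave on ice for 30 minutes and spin. This is mild, but strongly negative cages may come down too.
3. Try 4, 6 and 8% PEG 8000 with 0.2 M sodium chloride for an hour in the cold. Large cages often pellet before most of the Rubisco, so this also concentrates them.

Run both pellet and supernatant on a gel, following Rubisco at about 55 and 14 kDa, and confirm that the cages remain assembled by native gel or TEM. Don't rely on a 100 kDa spin filter, because intact Rubisco is about 550 kDa and concentrates with them.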